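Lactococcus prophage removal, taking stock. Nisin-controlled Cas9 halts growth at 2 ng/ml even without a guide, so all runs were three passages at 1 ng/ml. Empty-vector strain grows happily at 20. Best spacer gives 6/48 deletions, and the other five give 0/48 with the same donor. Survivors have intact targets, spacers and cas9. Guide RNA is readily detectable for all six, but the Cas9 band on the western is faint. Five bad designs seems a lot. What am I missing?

My best bet is that you have too little Cas9, because toxicity is keeping your induction below the level most guides need. The faint band and intact survivors fit cells that were never cut, with only your most efficient guide getting by. The empty vector clears nisin itself, and the six deletions show that the donor works.

Try a short, strong pulse first. Arrest at 2 ng/ml limits continuous induction, but cells may survive several times that briefly, giving weaker guides enough Cas9. Grow without nisin to an OD600 of about 0.3, induce for one generation (roughly an hour), then wash and plate without nisin. The dose needs testing in Lactococcus, so compare 5, 10 and 15 ng/ml with 0 and 1, using your best spacer and a failed one. Check that the no-guide strain recovers, and take the best deletion frequency that leaves enough colonies. Screen about 300 in pools to catch a 1% guide, since 0/48 only puts it below about 6%.

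If that fails, I'd consider these causes, in order:

1. The construct is toxic before it makes enough Cas9. Sequence the whole plasmid, looking for an unintended fusion or readthrough into replication or neighbouring genes. Induce a frameshifted cas9 version too. If that still arrests, suspect transcription and add a terminator or change backbone. If it grows, the protein is responsible, so try steady expression from a constitutive system established in Lactococcus, such as pLABTarget.

2. Induction is patchy or fades, letting poorly induced cells take over. Try plating on 1 ng/ml nisin after the pulse.

3. The five guides really cut poorly. Detectable RNA doesn't prove correct folding or loading. Test them with purified Cas9 on target amplicons from your strain before redesigning.

To discriminate, put all six spacers and a nontargeting control into the constitutive vector and transform equal amounts without donor. A drop of around 100-fold or more in transformants clears a guide and points to your nisin setup. If only the best spacer kills, redesign the others.

If you just need the cured strain, you may already have it. Restreak the six positives, sequence the junction, and confirm loss of internal prophage genes and the circular attP junction, since excised phage can persist or reintegrate. Then cure the plasmid and sequence the genome of one or two.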